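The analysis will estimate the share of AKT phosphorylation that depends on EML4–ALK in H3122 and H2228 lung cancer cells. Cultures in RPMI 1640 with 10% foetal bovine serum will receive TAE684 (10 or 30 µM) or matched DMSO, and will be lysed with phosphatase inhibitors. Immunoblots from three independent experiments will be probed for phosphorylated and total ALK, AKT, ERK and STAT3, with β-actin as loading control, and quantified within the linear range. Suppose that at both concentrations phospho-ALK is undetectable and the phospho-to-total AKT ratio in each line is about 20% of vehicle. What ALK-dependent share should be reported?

Let's follow a cell as the drug arrives. It is sitting in 10% serum, with PI3K and AKT receiving input from EML4–ALK and from receptors such as IGF1R, the insulin receptor and the EGFR family. TAE684 enters within minutes, and we would expect tens of nanomolar to suppress most ALK activity. We are supplying 10,000 or 30,000 nM, several hundred to a thousand times that amount.

What else does the cell lose? TAE684 also inhibits IGF1R and the insulin receptor, and at micromolar concentrations it reaches many other kinases. Serum binding lowers the free concentration, but is very unlikely to cancel such an excess. Phosphatases keep working as these inputs fall, so AKT loses phosphate that ALK never maintained. If exposure lasts for hours, the cell may also be stressed or dying by lysis. Our phosphatase inhibitors then preserve that broadly inhibited state.

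Could this materially change the number? Suppose, for illustration, that ALK supports 40% of the signal and other drug-sensitive inputs support another 40%. We would get exactly the proposed blot. Undetectable phospho-ALK confirms that we hit ALK, but says nothing about what else we hit. Agreement between 10 and 30 µM does not help, since both may saturate the same additional targets, and both cell lines can share those targets.

We should therefore report that high-dose TAE684 lowers the phospho-to-total AKT ratio by about 80%, and give no ALK-dependent share from these data. The 80% probably overstates it, by an unknown amount that may differ between lines. To estimate the share, we should titrate roughly 1–300 nM for one to two hours and read AKT at the lowest dose that suppresses phospho-ALK. We should then confirm it with a distinct inhibitor, such as lorlatinib, or with ALK knockdown.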